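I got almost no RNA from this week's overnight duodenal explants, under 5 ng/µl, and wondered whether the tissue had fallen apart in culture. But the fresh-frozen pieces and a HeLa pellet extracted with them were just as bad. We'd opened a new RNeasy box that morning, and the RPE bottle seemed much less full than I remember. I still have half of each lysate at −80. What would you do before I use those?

My bet is that ethanol wasn't added to the new RPE. It comes as a concentrate, and without ethanol it washes RNA off the column, which would explain both the low bottle and the failed HeLa pellet.

1. Check the lid's tick box and ask whoever opened it. If ethanol was definitely omitted, add four volumes of 96 to 100% ethanol to the remaining concentrate. If anyone is unsure, prepare a new bottle.

2. Make fresh 70% ethanol for the binding step, since a mistake there is the next likeliest cause.

3. Extract a spare HeLa pellet, ideally splitting its lysate between the corrected kit and one known to work. A million cells should give roughly 10 to 15 µg. If only the other kit works, use that for your samples and contact Qiagen. If both read low, check the spectrophotometer with a known RNA.

4. Once the control works, warm your lysates at 37°C just until thawed and the salts have dissolved. Process one first, adding the binding ethanol if it isn't already there, and elute in 30 µl.

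Lysates in RLT keep for months at −80°C, so they can wait. I'd only revisit tissue breakdown if the fresh-frozen yields recover and the explants stay low.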